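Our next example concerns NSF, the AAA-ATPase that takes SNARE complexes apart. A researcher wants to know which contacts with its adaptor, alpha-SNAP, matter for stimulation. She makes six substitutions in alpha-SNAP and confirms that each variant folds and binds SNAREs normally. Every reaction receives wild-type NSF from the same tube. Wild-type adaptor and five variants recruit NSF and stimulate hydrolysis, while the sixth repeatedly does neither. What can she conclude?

Now, when you compare mutants of the ATPase itself, the nucleotide present during purification can shape each one's apparent phenotype, even after a short incubation with ATP. That is when you purify them all with and without ADP.

But look at where these substitutions are. They are in the adaptor, which has no nucleotide site. The ATPase has the same history in every reaction, and the positive control shows that it works. So she proceeds as usual, comparing binding and stimulation with the wild-type adaptor, and concludes that the sixth substitution impairs NSF recruitment.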